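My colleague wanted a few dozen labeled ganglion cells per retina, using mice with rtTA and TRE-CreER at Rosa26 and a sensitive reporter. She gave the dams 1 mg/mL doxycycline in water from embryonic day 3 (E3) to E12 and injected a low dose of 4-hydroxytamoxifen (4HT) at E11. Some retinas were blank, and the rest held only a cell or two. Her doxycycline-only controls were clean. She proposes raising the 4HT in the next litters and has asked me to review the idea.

Her proposal is sound. Poor labeling in this cross can resist any increase in 4HT when the Tet promoter has been left idle beyond about E5. It then seems to lose inducibility, probably through epigenetic silencing, leaving too little CreER for the drug to activate. Her dams began doxycycline at E3, inside the E2–E4 window, so that explanation does not fit. With an early start, labeling generally rises with the 4HT dose, and her low dose is the ordinary thing to adjust.

She should keep doxycycline unchanged and try a few higher 4HT doses within her approved range, each as one intraperitoneal injection at E11. There is no reason to move doxycycline back to conception, which could introduce recombination without 4HT. Keeping the doxycycline-only controls will let her watch for background.

She can then score retinas as blank, sparse (1–50 cells) or denser and adopt the dose yielding the most traceable ones. About a third may remain blank at a good dose, so she should judge it across several litters.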